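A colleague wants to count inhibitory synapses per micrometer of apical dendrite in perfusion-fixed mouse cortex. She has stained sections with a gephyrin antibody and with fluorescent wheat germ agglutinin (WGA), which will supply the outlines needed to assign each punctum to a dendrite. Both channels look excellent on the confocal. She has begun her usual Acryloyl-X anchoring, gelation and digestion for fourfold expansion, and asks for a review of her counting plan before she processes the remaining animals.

The counts depend on dendrite outlines that this preparation will probably lose. Acryloyl-X attaches proteins through amines. The antibody should anchor adequately, but WGA has few lysines, and much of it apparently washes out, however good it looked beforehand. She could end up with puncta she cannot assign.

The remaining sections should be prepared as follows, with these amounts as starting points:

1. Permeabilize mildly, stain overnight with biotinylated WGA at 5–20 µg/mL, and wash thoroughly.
2. Before gelation, apply acrylamide-modified streptavidin at 10–20 µg/mL overnight, then wash. It copolymerizes with the gel and holds the pattern even if WGA leaves. Keep free biotin away.
3. Anchor the tissue and antibodies with Acryloyl-X, gel and digest.
4. Wash out the protease, add 1 µM biotin-coupled fluorophore overnight, wash and expand.

Results vary between laboratories, so she should first compare one section with her direct stain and a control lacking WGA. Counting should be restricted to major dendrites, at depths where the outlines stay continuous. The finest axons will probably remain untraceable.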